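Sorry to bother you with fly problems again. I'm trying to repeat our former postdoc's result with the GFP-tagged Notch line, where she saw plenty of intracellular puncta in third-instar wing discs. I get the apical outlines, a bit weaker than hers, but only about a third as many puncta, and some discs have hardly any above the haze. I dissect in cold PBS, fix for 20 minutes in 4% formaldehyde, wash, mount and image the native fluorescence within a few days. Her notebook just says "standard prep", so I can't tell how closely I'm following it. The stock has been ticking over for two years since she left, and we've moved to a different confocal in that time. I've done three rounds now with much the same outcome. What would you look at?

I'd suspect detection first, since dim puncta disappear into haze well before bright outlines do. In order, I'd check these:

1. The new confocal may be collecting less signal. Compare her raw file metadata, including whether she showed projections. Try a 63x oil objective, 1 Airy unit, the most sensitive detector and 0.5 µm steps through the apical 10 µm.

2. Her "standard prep" may have included anti-GFP, which amplifies weak signal and detects nonfluorescent GFP, or simply detergent washes. Without permeabilization, GFP in late endosomes and lysosomes can stay dark after fixation, possibly from residual acidity, though this may not hold in discs. It's worth emailing her.

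3. Your prep may be costing you puncta. Prolonged cold stalls endocytosis, so dissect in room-temperature Schneider's and fix within ten minutes in fresh, methanol-free formaldehyde. Mount with spacers at about pH 8 and image that day, avoiding nail varnish, which can dim GFP.

4. The stock may have changed. Check markers and PCR across the tag, since an untagged allele would dilute the signal.

The quickest test is to split one fixed batch three ways. Image one set as usual and one after 20 minutes in neutral PBS with 0.1% Triton, and stain the third with anti-GFP and a far-red secondary, with untagged discs as a background control. If detergent or staining restores her counts, the puncta were there all along, and you can use that as your readout. If they remain scarce, compare your line with wild type using anti-Notch (C17.9C6 from DSHB), and get a fresh stock if they differ.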